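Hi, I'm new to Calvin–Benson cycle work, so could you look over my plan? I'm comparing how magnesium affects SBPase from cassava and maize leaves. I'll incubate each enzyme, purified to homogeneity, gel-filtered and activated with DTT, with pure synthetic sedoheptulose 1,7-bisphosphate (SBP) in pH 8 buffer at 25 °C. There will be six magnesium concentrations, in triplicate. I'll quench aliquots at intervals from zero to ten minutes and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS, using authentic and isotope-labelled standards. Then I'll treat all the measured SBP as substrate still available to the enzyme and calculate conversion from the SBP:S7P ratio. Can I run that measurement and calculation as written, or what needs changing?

The instrument records total SBP and total S7P in a quenched aliquot, whereas the quantity wanted is the fraction of usable substrate hydrolysed. These agree provided that everything counted as SBP can reach the reactive form during the assay, and that each SBP consumed gives one S7P.

The SBP signal does pool several species. In solution the sugar exists as ring anomers and a little open chain, and the enzyme need not accept them equally. That would matter if an unreactive form persisted for much of the incubation. However, phosphorylated ketoses of this kind open and reclose in seconds or less, so the preferred form is replenished throughout a ten-minute run. Free and magnesium-bound SBP exchange faster still. Magnesium shifts their proportions and may thereby change the rate, but that belongs to the effect being measured and creates no inaccessible reserve.

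On the product side, a contaminating phosphatase could remove the other phosphate or consume S7P, but homogeneous enzyme and pure substrate leave no credible competing route. Gel filtration removes carried-over metabolites and metal ions, and DTT activation gives both enzymes a comparable reduced starting state. SBP plus S7P should therefore be conserved.

The remaining link runs from signal to concentration. The two compounds ionise differently, and magnesium could alter recovery or suppress ionisation, but the authentic and isotope-labelled standards correct for these effects. SBP can lose phosphate in the ion source and mimic S7P, yet mono- and bisphosphates are readily separated by chromatography, and the zero-time aliquot would reveal any background. The calibrated ratio thus tracks the reaction.

Run the measurement and calculation as written. Treating all measured SBP as available is sound with high confidence under these conditions, and fractional conversion is S7P divided by the sum of SBP and S7P, using the calibrated concentrations.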